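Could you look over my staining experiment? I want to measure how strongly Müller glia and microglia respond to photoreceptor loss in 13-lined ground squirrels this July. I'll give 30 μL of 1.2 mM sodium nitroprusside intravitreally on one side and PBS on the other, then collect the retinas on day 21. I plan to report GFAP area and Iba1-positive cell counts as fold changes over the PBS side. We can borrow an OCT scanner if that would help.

Borrow the scanner, and change your denominator. With this treatment, about half of the PBS-side retinas develop damage too, anywhere from faint to as severe as on the treated side. PBS by itself doesn't cause that degeneration. Most likely the nitroprusside's effect reaches across, although we can't yet say how. Any glial response to that injury would pull your fold changes toward one.

1. Randomize some squirrels to PBS with no nitroprusside in either eye. Collect and stain them alongside the others, which also accounts for glial reactions to the needle.
2. Scan every eye before injection, saving several locations you can revisit.
3. Rescan on day 1 for early distortion and just before collection for lasting loss. Calculate each eye's outer retinal thinning from its own first scan.
4. Section through those locations, since one arbitrary section can miss a patchy lesion.
5. Present treated eyes, fellow eyes and vehicle-only eyes separately, accounting for animal in the statistics.

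Calculate GFAP and Iba1 fold changes over the vehicle-only animals, and relate them to local thinning in both eyes.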